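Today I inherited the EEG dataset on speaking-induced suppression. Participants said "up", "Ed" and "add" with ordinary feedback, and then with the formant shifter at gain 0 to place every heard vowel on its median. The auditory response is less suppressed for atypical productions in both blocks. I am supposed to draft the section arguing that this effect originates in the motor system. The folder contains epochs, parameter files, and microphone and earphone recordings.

That argument needs atypical vowels to have sounded typical. I cannot assume so, because estimation and filtering errors may leave around half the deviation at gain 0. The figure is uncertain for our rig, and parameter files cannot settle it.

I will track both recordings independently offline, in matching early and middle windows, convert formants to cents from baseline medians, and compute D = sqrt(c1² + c2²). Mean heard D over mean produced D gives each participant's remaining fraction. Unless it is negligible from early on, I must write "partial attenuation" and keep an auditory explanation open.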